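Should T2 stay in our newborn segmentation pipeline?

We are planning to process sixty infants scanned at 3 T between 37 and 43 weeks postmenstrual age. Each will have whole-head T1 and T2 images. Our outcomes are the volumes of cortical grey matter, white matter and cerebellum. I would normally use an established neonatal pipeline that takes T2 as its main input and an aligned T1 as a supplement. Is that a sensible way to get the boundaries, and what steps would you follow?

Yes, that is sensible. The job in which T2 calls for caution is extracting the outer scalp. When a surface fitter such as FSL Betsurf receives neonatal T2 as well as T1, its scalp can agree less well with tracings on T1, with large local errors behind a small change in the mean. For a locally accurate scalp on such scans, you would threshold the T1 automatically.

All three of your outcomes are brain tissue volumes, and none uses the boundary between skin and air. T2 remains the right image for neonatal brain segmentation, since it shows good contrast between cortex and largely unmyelinated white matter. You can follow the ordinary procedure.

1. Inspect each scan for motion and for full coverage of the brain, including the bottom of the cerebellum. Apply exclusion rules that you have written down beforehand.
2. Correct uneven intensity in both images, unless the pipeline does this itself.
3. Register T1 rigidly to T2, and check the overlay at the ventricles and the cortex.
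4. Extract the brain with the pipeline's neonatal settings. Make sure that the mask has not clipped any cortex or cerebellum.
5. Run the tissue segmentation with T2 as the main input, using an atlas suited to your age range.
6. Review the labels over T2 in all three planes. Look especially at the border of cortex and cerebrospinal fluid, where mixed voxels can be mislabelled as white matter. Correct or exclude failures by consistent rules.
7. Multiply the number of voxels in each tissue by the volume of one voxel. Divide cubic millimetres by 1,000 to obtain millilitres.
8. Account for postmenstrual age at scanning in your statistics, because the brain grows quickly over these weeks.

Keep T2 as the main input and run the pipeline as planned, with the same settings for every infant.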